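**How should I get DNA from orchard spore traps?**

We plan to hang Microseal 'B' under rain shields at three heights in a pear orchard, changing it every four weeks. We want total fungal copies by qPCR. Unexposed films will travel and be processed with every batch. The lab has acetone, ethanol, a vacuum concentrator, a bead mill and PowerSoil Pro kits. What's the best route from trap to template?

**Best answer**

Most people would worry first about stray fungi from handling, but your travelling blanks should reveal those.

The open issue is that your sample arrives stuck to something. Detaching it first adds a stage whose yield you don't know, and blanks can't expose a loss because they have nothing to lose. For you, that stage would be washing spores off the film and drying down the wash. If it failed, a canopy full of spores would seem barren at every height.

It can fail completely. Acetone or ethanol soaks can leave no amplification at all, even after two hours, and the cause hasn't been established. Put the film itself in the bead mill. Your adhesive withstands this, and the limited evidence points to about the same yield as from spores pipetted straight in.

Cut 3 × 1 cm pieces and fold each with only its edges touching, so that beads can reach the sticky face. Add each to a bead tube with 800 µL of lysis buffer. Beat at 4.5 m/s for three 45-second cycles with 15-second pauses, cool on ice, then repeat both beating and cooling. Finish the kit protocol and elute in about 36 µL.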